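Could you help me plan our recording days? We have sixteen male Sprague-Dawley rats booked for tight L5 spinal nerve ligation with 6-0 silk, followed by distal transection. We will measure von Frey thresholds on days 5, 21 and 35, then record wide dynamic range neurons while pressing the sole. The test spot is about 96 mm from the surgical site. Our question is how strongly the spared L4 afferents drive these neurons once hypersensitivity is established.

Plan to disconnect L5 a second time on day 35. Its axons can grow around the silk and back into the sciatic nerve, conducting by two weeks and reaching the paw by three to four. Pressing the sole could then excite both L4 and L5.

**Work out the timing now.** At an upper growth rate of 4 mm/day, 96 mm takes 24 days. Day 5 should be safe, but day 21 is doubtful because tracer can reveal a connection by three weeks.

**Add tracing at surgery.** Inject DiI into the paw of a subset just after transection. Labeled L5 ganglion neurons on day 35 will indicate reinnervation, which may vary with your technique.

**Standardize the behavior.** Use one spot in L4 territory. Since dermatomes overlap, report the two later sessions as potentially involving both populations. Thresholds cannot tell you whether regenerated fibers cause withdrawal.

**Inspect on recording day.** Use a dissecting microscope to search the ventral side of the ligature, however sound the knot looks. The strand is easy to miss until it whitens.

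**Record, cut and record again.** This is the step your conclusion rests on. Collect baseline responses, free the stump, sever it with all regrowth at the original injury, and promptly repeat the stimuli. Expect to lose most spontaneous L5 firing too. That could change your neurons' excitability, so present both measurements and avoid treating their difference as a pure L5 skin response.

**Verify at the end.** Tease centrally cut L5 dorsal root filaments to 30–50 µm and sample most of the root while stimulating the sciatic nerve and probing the skin. Accept the input as spared only if L5 gives no evoked response. The procedure is destructive, so reserve separate rats for testing the undisturbed bypass, and do not classify its fibers by velocity alone while their myelination is changing.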